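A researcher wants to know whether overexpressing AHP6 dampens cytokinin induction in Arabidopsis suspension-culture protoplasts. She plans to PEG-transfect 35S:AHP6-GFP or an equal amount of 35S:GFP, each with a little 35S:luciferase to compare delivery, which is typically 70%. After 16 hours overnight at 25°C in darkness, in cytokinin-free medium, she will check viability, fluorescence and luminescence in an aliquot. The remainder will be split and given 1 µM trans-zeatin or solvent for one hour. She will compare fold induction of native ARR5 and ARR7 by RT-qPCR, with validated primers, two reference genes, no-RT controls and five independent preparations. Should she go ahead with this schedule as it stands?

For the schedule to work, the cells must contain active AHP6 and still respond to cytokinin when it arrives. Sixteen hours of darkness could deplete sugars in photosynthetic cells, but suspension cultures generally live on supplied sugar and are routinely kept dark. The night without cytokinin also lets ARR5 and ARR7 transcripts settle and the acute stress of PEG subside. Both arms share that history, and viability is checked before treatment, so there is no evident gain from shortening it.

Next comes the construct. GFP adds bulk to a small protein, but AHP6 generally tolerates a C-terminal fusion, and the product should still reach both nucleus and cytoplasm. Because AHP6 interferes directly with the phosphorelay, overnight accumulation should suffice. The GFP control imposes a similar promoter load, and luciferin only meets the aliquot, so it cannot disturb the cells used for RNA.

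Native transcripts will also come from untransfected cells. At 70% delivery, complete inhibition in the recipients would leave about 30% of the induced increase, and halving their response would leave about 65%. That dilutes the effect, but five paired preparations give a reasonable chance of resolving substantial dampening. A very small effect could be missed, as in most bulk transient assays.

Finally, 1 µM trans-zeatin is a strong stimulus, and the type-A regulators it induces feed back on the pathway. One hour nevertheless samples the early transcriptional response, and an abundant inhibitor acting downstream of the receptors is not simply competed away by more hormone. AHP6 might lower basal expression too, altering the fold change, but each construct has its own solvent sample, so any such shift will already be visible in her data.

None of these considerations is large enough to justify a pilot or another arm. She should go ahead with the schedule as written, and can be fairly confident that it will give an interpretable test of whether AHP6 overexpression dampens induction.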